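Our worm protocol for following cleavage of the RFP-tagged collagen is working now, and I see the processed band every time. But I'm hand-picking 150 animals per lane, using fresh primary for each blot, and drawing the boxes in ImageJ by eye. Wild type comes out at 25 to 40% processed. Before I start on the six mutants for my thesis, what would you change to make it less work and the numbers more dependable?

I'd first try reading the RFP directly in the gel, which could eliminate transfer and antibodies altogether. Split a wild-type lysate, treat half as usual, and keep half in reducing SDS buffer at room temperature to 37 °C, sonicating to break the worms. Scan the wet gel in the Cy3 or similar channel. Folded RFP migrates a little differently, and cuticle collagen may need heat to dissolve, so check the pellet for fluorescence before switching.

That comparison also tests your band. Boiling splits many RFPs at the chromophore, producing a reproducible fragment that can mimic processing. Check that yours is the predicted size and persists without heat, ideally with a cleavage-site mutant as a negative control.

Replace picking with bleach synchronisation. Plate a counted number of L1s, wash them off in M9, rinse three times, and freeze aliquots of several hundred. Match developmental stage rather than hours, because collagen expression cycles with the moults and mutants may lag. Staging could explain much of your 25 to 40% spread. Keep picking for balanced strains or arrays, where a dilution series may show that 50 animals suffice.

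If you stay with blots, reuse the primary three to five times, stored at 4 °C in BSA with 0.02% azide, and keep azide out of the HRP secondary. A fluorescent secondary gives a wider linear range. Run a twofold dilution series once to find loadings where the ratio stays constant.

In ImageJ, use raw, unsaturated images, save equal-sized lane boxes in the ROI Manager, and apply one background rule, blind to genotype. Report processed divided by processed plus full-length, which needs no loading control. If your processed band is essentially free mCherry, a blot may undercount it relative to the fusion. The ratio still serves for broad comparisons with wild type, but call it a share of signal unless the in-gel scan agrees.

Before starting the mutants, run one lysate three times alongside three independent harvests to see whether the scatter is technical or biological. Then plan on about four independent harvests per mutant, each with wild type grown alongside and run on the same gel.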